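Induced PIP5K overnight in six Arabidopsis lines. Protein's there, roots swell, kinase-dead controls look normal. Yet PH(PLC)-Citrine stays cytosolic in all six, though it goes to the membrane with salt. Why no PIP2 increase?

PIP2 has probably risen, since the swelling needs kinase activity. Keep all six lines.

1. Most likely, the probe is missing it. In Arabidopsis roots, PH(PLC) can stay cytosolic despite a massive PIP5K-driven rise, and responding to salt doesn't rule that out. The cause is uncertain, possibly competition from endogenous proteins or fast turnover. 2xPH(PLC) or Tubby may work, but validate their membrane-to-cytosol ratios against lipid measurements.
2. You may have missed the peak, with PLC and phosphatases compensating overnight. Sample at 2, 4 and 8 hours.
3. Expression may be patchy, so check that the cells you image contain membrane-localised kinase.

To settle it, radiolabel all six lines, induced and mock, with phosphorus-32 and run TLC, including kinase-dead and salt controls. Use root tips to avoid diluting the effect. Expect PIP2 to rise as PIP falls. If it stays flat throughout, look for increased phosphatidic acid or depleted PI4P, suggesting rapid turnover.

For supporting evidence, look for the PI4P sensor PH(FAPP1) leaving the plasma membrane as the kinase consumes its substrate.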